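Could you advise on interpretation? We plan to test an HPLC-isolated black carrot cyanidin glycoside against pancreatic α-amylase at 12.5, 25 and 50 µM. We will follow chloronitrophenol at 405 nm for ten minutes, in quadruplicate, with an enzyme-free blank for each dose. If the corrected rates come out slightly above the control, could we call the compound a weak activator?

Your rates rest on the premise that more colour means more product, whatever else is in the well. That fails if an additive makes the product easier to see. Since your blanks never make any product, subtracting them would leave such a gain intact.

Black carrot isolates can indeed give rates at or above the control at doses like your lower two, even when they inhibit at a higher dose by a non-optical method. The suggested explanation, still unproven, is that something co-purifies and boosts chloronitrophenol's absorbance. You could therefore report an inhibitor as an activator. Experience elsewhere is mixed, so test your own isolate.

Treat a faster rate as a warning that inhibition may be hidden. Compare product standard curves with and without isolate at matched pH, and use the matching slope if they differ, though this correction has not been validated. Before making any claim about potency, run single-injection calorimetry at 37 °C, with about 1 mM substrate and 5 nM enzyme, with and without 100 µM isolate. An inhibitor gives less power at first and takes longer to release a similar total heat. Repeat at your plate concentrations, and rely on calorimetry if it alone shows inhibition there.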